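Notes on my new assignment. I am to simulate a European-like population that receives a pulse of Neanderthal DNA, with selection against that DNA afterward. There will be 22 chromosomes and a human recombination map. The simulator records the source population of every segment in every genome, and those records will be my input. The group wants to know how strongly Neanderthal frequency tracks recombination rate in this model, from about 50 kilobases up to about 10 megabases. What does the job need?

A rushed analysis of this kind can present a quirk of ancestry inference as a sign of selection. In real people of European descent, Neanderthal maps from different callers, the programs that infer ancestry, agree well above several megabases but only weakly at tens to hundreds of kilobases. With inferred maps, I would have to compare callers before believing the fine detail.

My ancestry, though, comes straight from the simulator's records. No tract is inferred, so none can be missed or mislabeled, and there is no probability threshold to choose. I can do the ordinary analysis.

1. I will compute Neanderthal frequency at each position as the fraction of sampled chromosome copies whose recorded source is Neanderthal.
2. I will put frequency and recombination rate on the same even grid, with 25-kilobase spacing, using the recombination map that drives the simulation. If the rates are highly variable, I will log-transform them, adding a small constant to handle zeros.
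3. I will split both signals by scale on each chromosome with the maximal overlap Haar wavelet transform. Each coefficient is half the difference between the means of two adjacent blocks, and the pair of blocks slides along one grid point at a time. Block widths double from 25 kilobases to 12.8 megabases, which covers the requested range.
4. At each scale, I will correlate the ancestry coefficients with the recombination coefficients, weighting chromosomes by length.
5. I will repeat the calculation with each chromosome left out in turn, and use those estimates to get a jackknife standard error.

Widespread selection against introduced DNA makes this correlation positive, so that is the direction I expect. Whatever strength I find at each scale will describe the simulated population itself. I will use the recorded ancestry as it stands and report the whole range, including the finest scales.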